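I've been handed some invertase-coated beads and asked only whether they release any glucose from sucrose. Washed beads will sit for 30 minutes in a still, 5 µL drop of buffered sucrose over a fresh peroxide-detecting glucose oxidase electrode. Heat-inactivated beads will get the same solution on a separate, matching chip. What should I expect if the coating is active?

Glucose contaminating the sucrose is the obvious worry, but the control shares that solution. I also notice that the sensor's product has no stream to carry it off. In uptake measurements this can spoil the result, because stored peroxide keeps the current high and exaggerates how much glucose remains. It may well collect here too. To mislead me, though, it would have to alter a yes-or-no answer, and the oxidase can make extra peroxide only if extra glucose has appeared. None can cross to the control on its separate chip.

So I expect active beads to drive the current above the control's. I'll run the two drops as planned, compare the traces, and report a clear excess as evidence that the beads release glucose.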